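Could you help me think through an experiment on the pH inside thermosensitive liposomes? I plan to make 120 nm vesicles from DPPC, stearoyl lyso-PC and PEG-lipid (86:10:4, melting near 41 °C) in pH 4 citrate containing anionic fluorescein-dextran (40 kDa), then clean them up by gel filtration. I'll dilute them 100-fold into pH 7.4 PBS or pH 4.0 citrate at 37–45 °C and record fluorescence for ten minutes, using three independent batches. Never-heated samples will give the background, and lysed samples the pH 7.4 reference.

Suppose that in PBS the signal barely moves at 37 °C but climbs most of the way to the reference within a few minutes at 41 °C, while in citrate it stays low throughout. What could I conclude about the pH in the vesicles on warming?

Your signal reports the pH around the fluorescein, so the first question is whether the dextran stays inside. Escaped dye would be bright in PBS and dim in citrate, just like trapped dye in equilibrated vesicles. However, 40 kDa dextran is roughly 9 nm across, whereas protons, sodium and buffer ions are under about 1 nm. Any opening that passes dextran will exchange those ions much faster. For leakage to mislead you, the polymer would have to escape while the lumen stayed acidic, which is implausible.

Could the internal buffer outlast the measurement? A 120 nm vesicle holds roughly 7 × 10⁻¹⁹ litres, or about 100,000 citrate molecules if you use 300 mM. That can resist a slow proton leak at 37 °C, but even a few nanometre-sized defects at the melting transition could exchange it well within minutes. Outside, assuming a few percent entrapped volume and gel filtration into saline or PBS, released citrate would reach only about 0.1 mM against roughly 10 mM phosphate, so the bath pH should hold.

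You can conclude that the interior stays acidic at 37 °C and that the gradient largely collapses within minutes at 41 °C, with the pH rising towards that of the PBS. The low citrate signal argues against heating or dequenching alone causing the rise. With fluorescein's pKa near 6.4, most of the reference signal suggests a pH of roughly 7, although an exact value needs calibration at the same temperature, and partial recovery could include some vesicles that remain acidic.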